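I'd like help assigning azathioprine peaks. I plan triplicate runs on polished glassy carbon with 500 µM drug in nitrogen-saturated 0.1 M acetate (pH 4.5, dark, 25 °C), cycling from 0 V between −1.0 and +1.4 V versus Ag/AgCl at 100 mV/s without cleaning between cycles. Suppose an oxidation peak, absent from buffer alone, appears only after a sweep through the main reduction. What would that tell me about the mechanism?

A peak that needs a prior cathodic sweep belongs to something made during that sweep. Residual oxygen could be reduced to peroxide in this window, but nitrogen saturation leaves little beside 500 µM drug, and the buffer blank would show the same feature, so oxygen does not explain it.

Azathioprine's most easily reduced site is its nitro group, which at pH 4.5 should take four electrons and four protons to give the hydroxylamine. That can be oxidised on the return sweep to the nitroso compound, losing two electrons and two protons. A new cathodic partner on the next cycle, positive of the main reduction, would support this assignment. Since you aren't cleaning between cycles, use the first scan after polishing to establish that the peak is absent before reduction.

The result would tell you that the peak is the oxidation of a product of azathioprine reduction, dissolved or adsorbed at the electrode. The most likely sequence is irreversible reduction of nitro to hydroxylamine, followed by oxidation to nitroso.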